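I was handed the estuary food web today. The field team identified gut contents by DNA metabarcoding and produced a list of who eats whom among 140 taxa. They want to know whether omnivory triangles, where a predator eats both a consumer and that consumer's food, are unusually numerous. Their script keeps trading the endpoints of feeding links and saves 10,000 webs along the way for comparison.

Those webs descend from one another, so I may have far less information than 10,000 suggests, and a deceptively narrow baseline. I need four separate seeds at minimum, with triangle tallies kept for every web. I'll see whether the distributions, spreads and conclusions match. If not, I'll lengthen the trading before and between saves, leaving the question open if they still clash.

Does the script test triangles as a fraction of connected trios? That denominator moves during shuffling and could even reverse the answer. The team asked about numbers, so counts will be primary, with fractions alongside.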